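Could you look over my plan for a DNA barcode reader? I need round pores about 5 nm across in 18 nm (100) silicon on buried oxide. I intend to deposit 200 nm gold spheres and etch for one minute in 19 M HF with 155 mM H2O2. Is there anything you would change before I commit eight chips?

Your 155 mM peroxide is roughly eightfold too high for an 18 nm film. Even with that much HF, the spheres will move sideways and carve narrow slits up to micrometers long. Round pores form consistently at about 20 mM, but not at 40 or 80 mM.

Keep HF near 19 M by freshly mixing water, 49% HF and 30% H2O2 at 160:320:1 by volume. Slight skin contact can kill, so take full HF precautions. Check wide SEM fields afterward, allowing for tracks beside some pores. Run your one-minute etch in this bath instead.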